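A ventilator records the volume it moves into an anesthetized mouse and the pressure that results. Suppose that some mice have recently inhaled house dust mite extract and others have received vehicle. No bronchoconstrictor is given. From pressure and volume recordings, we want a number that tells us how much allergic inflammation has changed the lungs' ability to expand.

Compliance is a slope, C = ΔV/ΔP. Because the lung's pressure–volume relation is curved and depends on its history, that slope depends on the starting state and the path taken.

Write the air volume as V = V₀ + delivered volume. Oscillometry and partial loops start at a set pressure, leaving V₀ unknown and free to differ between animals. They show deficits of only about 3% and 6%. Since partial loops already reach 40 cmH₂O, high pressure alone cannot be the remedy.

Now make V₀ approximately zero. Delivered volume becomes absolute air volume, and all curves share an origin. Measured this way, the deficit is about 35%. The shared origin is the probable explanation, though it is unproven. Either way, a null from a smaller maneuver cannot establish normal compliance.

The procedure follows from this reasoning.

1. The deficit fades, so work within three days of the last exposure.
2. Emptying the lung is terminal, so complete other mechanics beforehand.
3. Blood absorbs trapped oxygen, so degas under deep anesthesia with about five minutes of pure oxygen and five of occlusion.
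4. Inflate gradually to 40 cmH₂O. With V₀ at zero, the input equals total lung capacity, TLC.
5. Withdraw to −10 cmH₂O. The unrecovered air is residual volume, RV, and TLC − RV is vital capacity.
6. Evaluate C over one fixed linear deflation interval, conventionally 3–7 cmH₂O. Also calculate 100 × V₁₀/TLC, where V₁₀ is deflation volume at 10 cmH₂O.
7. Verify instrument settings, airtightness, and complete degassing, on which the volume accounting depends. Anticipate about 25% less TLC, and C declining with increasing eosinophilia.

Fluid that displaces air can also reduce ΔV, so a smaller C need not mean stiffer tissue, and it says nothing about hyperresponsiveness. The magnitudes are known from one laboratory's female BALB/c mice. Check them in a pilot before relying on them in other animals.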